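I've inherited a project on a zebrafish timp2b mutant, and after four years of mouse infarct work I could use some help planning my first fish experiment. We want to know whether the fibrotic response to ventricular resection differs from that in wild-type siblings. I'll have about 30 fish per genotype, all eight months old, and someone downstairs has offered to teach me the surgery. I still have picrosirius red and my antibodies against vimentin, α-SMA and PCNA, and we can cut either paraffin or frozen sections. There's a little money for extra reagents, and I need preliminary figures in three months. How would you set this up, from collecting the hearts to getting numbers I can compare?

Per genotype, I'd collect four uninjured hearts, six at 7 days, ten at 30 and six at 60, leaving four for losses. Practise on spare fish and operate by week three, mixing genotypes each session.

Fix overnight in 4% paraformaldehyde and cut serial 10 µm cryosections. Keep picrosirius red, but add AFOG to separate fibrin from collagen. Buy postnb in situ probes for activated fibroblasts, because vimentin is nonspecific and, unlike in mouse infarcts, fibroblasts in resected fish hearts activate without detectably inducing α-SMA. If mutants have extra interstitial α-SMA cells, report them as unidentified unless they co-label with a fibroblast marker such as tcf21. Pair PCNA with Mef2 for seven-day cardiomyocyte proliferation.

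Working blind, measure collagen as a percentage of ventricular area on every fifth section through the wound, excluding valves and bulbus. Compare one value per fish, making day 30 your primary endpoint. Expect little wild-type scar by then; day 60 separates delayed repair from lasting fibrosis.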